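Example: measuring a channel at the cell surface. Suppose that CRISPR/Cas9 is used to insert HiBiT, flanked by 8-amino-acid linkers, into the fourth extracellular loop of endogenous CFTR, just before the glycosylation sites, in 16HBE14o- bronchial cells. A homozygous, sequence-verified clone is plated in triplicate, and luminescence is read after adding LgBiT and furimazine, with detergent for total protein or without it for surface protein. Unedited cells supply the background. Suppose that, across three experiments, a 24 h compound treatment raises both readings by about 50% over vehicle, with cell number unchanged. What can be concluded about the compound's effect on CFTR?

The signal begins with CFTR transcribed from its own locus, with one tag per protein. Some new protein is degraded at the endoplasmic reticulum, some matures through the Golgi and reaches the surface, and some is then internalised for recycling or destruction. Degraded tag drops out of both readings. Detergent exposes the remaining pools, whereas LgBiT cannot enter intact cells and sees only external tag.

An insertion beside the glycosylation sites could divert protein during maturation. However, the fourth extracellular loop is an established position for tags that preserve CFTR trafficking, and surface signal above background indicates delivery. A modest tagging penalty would apply to both vehicle and treated cells. To mislead, the compound would have to act mainly on a defect created by the tag, which is possible but not suggested here.

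At detection, leaky cells could expose internal tag, but leakage would not raise the detergent total. A direct effect on luciferase could raise both readings, although it would require a 50% enhancement both with and without detergent, and interfering compounds more often inhibit. Adding compound just before reading would check this easily. Unchanged cell number excludes simple growth.

The compound therefore most likely increases total and surface CFTR per cell by about 50%, as measured with the tagged endogenous protein. The surface-to-total ratio is unchanged, so there is no evidence of a selective improvement in trafficking. These readings do not distinguish increased synthesis from slower degradation, and increased chloride transport would need a functional assay.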